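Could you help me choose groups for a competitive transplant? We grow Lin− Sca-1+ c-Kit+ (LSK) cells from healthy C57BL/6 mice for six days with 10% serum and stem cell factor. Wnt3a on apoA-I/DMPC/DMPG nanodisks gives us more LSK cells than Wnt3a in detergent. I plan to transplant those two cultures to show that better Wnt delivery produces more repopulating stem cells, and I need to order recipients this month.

Plan for empty-disk and buffer groups as well. Your two cultures differ in their exposure to lipid and apoA-I, and cargo-free disks can raise both total and absolute LSK counts. Better engraftment would therefore not establish that Wnt delivery was responsible. You may have read that HDL holds progenitors back, but that mainly concerns mutant or fat-fed mice and LDL-stimulated cells, and it does not predict your cultures.

I would proceed in this order.

1. Before ordering animals, culture all four groups from the same sort, and repeat with independent sorts. Give the empty-disk wells the same DMPC/DMPG blend, total lipid, apoA-I and feeds as the Wnt3a-disk wells. Base this on the entire loaded preparation, which may include empty particles.
2. Match residual detergent in the controls, and run an empty-disk titration through day six. The carrier effect rests on little evidence, has no known mechanism, and may differ at your dose.
3. Record total viable cells, then multiply by the fraction of viable cells in the LSK gate. Keep both numbers, as percentages can miss expansion.
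4. Calculate empty/buffer for the carrier and loaded/empty for added Wnt3a, pairing comparisons by sort. These ratios multiply to give the overall gain over buffer.
5. Treat β-catenin as a separate readout. Empty disks can promote growth without detectably stabilizing it, so a negative result is no reason to drop that group.
6. If you support the delivery claim with labeled disks, measure signal per cell within each gate and sample early, before divisions dilute the label.
7. Transplant the progeny of equal starting cell numbers against a fixed competitor dose. Extra LSK cells in any group may or may not be functional stem cells.

Long-term repopulation from loaded disks versus empty disks will tell you what Wnt3a adds. Empty disks versus buffer will tell you whether the carrier contributes too.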